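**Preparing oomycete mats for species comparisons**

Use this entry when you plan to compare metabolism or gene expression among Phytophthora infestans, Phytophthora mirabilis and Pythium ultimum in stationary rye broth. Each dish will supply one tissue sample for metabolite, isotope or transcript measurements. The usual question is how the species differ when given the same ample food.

It is customary to harvest large, growing mats and call them well fed. However, growth outlasts the free amino acids, which are roughly halved at 20% coverage and almost exhausted at 80%. Depletion can then distort species differences. The following routine is workable, though not proven better than using time or size.

1. Dispense one broth batch at 3.1 μl per mm², because the coverage guide applies at this depth. Reserve uninoculated broth as your baseline.
2. Inoculate with single plugs and pilot each species, since they reach 20% coverage at different times, roughly one to three days.
3. Harvest when mats span 45% of the dish diameter, which gives that coverage.
4. Keep broth from every dish, as plug vigor alters the timing.
5. Remove protein with sulfosalicylic acid and use an amino acid analyzer. A simple ninhydrin test also counts ammonium and can conceal depletion.
6. Record residual concentrations by species so readers can judge the match. The target is about 1.5 mM.
7. In the absence of an established cutoff, start with 40–70% remaining and discard anything more depleted.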